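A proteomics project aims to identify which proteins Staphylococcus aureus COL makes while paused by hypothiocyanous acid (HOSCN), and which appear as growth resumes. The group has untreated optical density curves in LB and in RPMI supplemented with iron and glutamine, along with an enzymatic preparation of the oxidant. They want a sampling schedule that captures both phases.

The schedule depends on there being a pause. Untreated cells follow OD(t) = OD₀ exp(kt). After pausing for a time τ, recovered cells follow OD₀ exp[k(t − τ)]. Thus τ is the horizontal gap between the parallel parts of the log curves.

That gap depends on dose, which equals stock concentration × added volume / final volume. Enzymatic stocks are dilute, so dose has a ceiling, and the medium must permit a pause below it.

Thiol content would suggest RPMI, yet COL barely slows there at 250 µM. In LB, expect τ of one to two hours at about 135–250 µM. The cause is unknown and the evidence covers one strain, so τ must be measured.

Therefore, split three LB cultures at OD540 0.5. Add fresh, enzyme-free, quantified HOSCN at 0, 95, 135, 175, and 250 µM in matched volumes, and follow growth for four hours. Choose a clear pause without loss of viable counts, probably near 175 µM. Sample arrest at 30 minutes and recovery just after τ.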